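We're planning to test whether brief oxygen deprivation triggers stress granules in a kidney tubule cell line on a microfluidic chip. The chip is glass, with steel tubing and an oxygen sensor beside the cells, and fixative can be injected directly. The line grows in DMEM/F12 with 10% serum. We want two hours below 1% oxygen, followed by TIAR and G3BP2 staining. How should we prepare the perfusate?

Oxygen leaking in is what most chip users would warn about, but glass and steel limit that, and your sensor will reveal any that gets through.

Think instead about what else the flow delivers. The natural choice is to degas the culture medium, which removes oxygen while leaving every nutrient in place. Should one of those nutrients counteract the stress response, the cells may show nothing despite a flawless oxygen trace, and perfusion will keep topping it up.

The candidate in DMEM/F12 is its sodium pyruvate, at around 0.5 mM. Pyruvate can prevent hypoxia-induced granules in glioblastoma cells, most of which can otherwise form them in just an hour or two. It may do so by mopping up oxidants, though this hasn't been demonstrated. The evidence is thin and doesn't cover kidney cells, so treat it as a risk to test. If it carries over, you would wrongly decide that tubule cells don't make granules on this timescale.

Make the perfusate from pyruvate-free, high-glucose DMEM with glutamine and your usual serum. Wash the old medium out of the channels and tubing, and run the aerated replacement for about an hour. Then change to a reservoir of the same medium equilibrated with nitrogen and 5% CO2, hold for two hours, and inject fixative before any air returns. In your first series, include chips in growth medium and chips in the new perfusate with 1 mM pyruvate restored, each condition with a normoxic control at the same flow rate. If pyruvate is interfering, granules should be most frequent in the hypoxic chips that lack it, and that is the perfusate to keep.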